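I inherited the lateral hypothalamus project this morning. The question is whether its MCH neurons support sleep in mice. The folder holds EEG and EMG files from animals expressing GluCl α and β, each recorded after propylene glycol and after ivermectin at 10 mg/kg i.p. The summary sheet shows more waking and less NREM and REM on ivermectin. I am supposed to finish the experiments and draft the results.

I cannot write even a tentative sentence about MCH neurons from this. That much ivermectin can cause all three changes in a mouse with no working channel, and the vehicle session does nothing to remove them. For now I will report that the pattern matches the drug's own action. The neurons may still matter.

First I need mice that have had the same operation but express β alone. I will take 24 hours of baseline from them, followed by 48 hours or more after each trial dose. I will begin with 5 mg/kg, which can silence cells without visibly disturbing control sleep. There is probably little room below that, as 2.5 mg/kg may not move sleep even with α present. These figures have little evidence behind them and may not suit my cells or strain.

Any shift in any state rules a dose out. A nonsignificant result will not satisfy me unless its confidence interval also excludes an effect of the size I am after. Next I need proof of silencing, so I will use electrophysiology or c-Fos with MCH staining on the second day.

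For the real run, each group gets vehicle and later ivermectin at one fixed circadian time. I will record for four days and split each into light and dark, so that averaging does not bury a late or night-only change. The number I want is the two-subunit group's ivermectin-minus-vehicle difference less the same difference in the β group, and the test is group × treatment. Any sleep deprivation experiment will need its own drug-treated controls too.

Can I rescue the old files? There is no standard correction to subtract. I can give my controls 10 mg/kg and ask whether the old effect exceeds theirs, but the conclusion should rest on the validated dose.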